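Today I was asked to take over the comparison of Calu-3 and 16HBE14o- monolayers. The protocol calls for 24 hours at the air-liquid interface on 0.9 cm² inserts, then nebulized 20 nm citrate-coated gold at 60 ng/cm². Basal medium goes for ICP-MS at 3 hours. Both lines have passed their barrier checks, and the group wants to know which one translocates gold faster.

What will the gold land in? After a day, these lines could carry quite different amounts of surface liquid. Starting concentration in µg/mL is 10 × dose (ng/cm²) / depth (µm), so my dose would give 30 µg/mL in 20 µm but only 10 µg/mL in 60 µm, with up to three times as far to go. A lone 3-hour reading can't separate that from cellular transport.

I'll set aside ten inserts per line, spared from barrier assays, and pipette off their liquid at dosing time without rinsing. Ten times the microlitres, divided by 0.9, gives micrometres. Anything under about 10 µm gets recorded as an upper bound. Then I'll add the measured depth of the nebulized liquid.

I also want a 24-hour harvest, with two apical rinses kept apart from cells and basal medium at both times. If the wetter line keeps gold on top and later draws level, depth is my suspect. It isn't an established cause, so I'd repeat with matched depths and fresh barrier checks.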